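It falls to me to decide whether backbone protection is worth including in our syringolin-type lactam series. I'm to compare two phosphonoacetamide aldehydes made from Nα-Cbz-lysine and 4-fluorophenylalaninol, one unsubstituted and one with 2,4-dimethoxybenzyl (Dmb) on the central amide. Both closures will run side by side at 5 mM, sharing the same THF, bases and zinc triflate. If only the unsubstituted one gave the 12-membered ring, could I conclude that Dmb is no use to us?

Wet solvent or bad zinc salt would be everyone's first explanation, but a working control from the same bottles would dispose of that. The real weakness is that the modifier is tested at just one position, and that position borders the reacting group. Any large substituent there changes two things at once, namely how the chain folds and how exposed its end is. A yield reports only the balance, so a real benefit can be hidden by a greater penalty.

My central nitrogen is just one carbon away from the aldehyde carbonyl. With the plain benzyl side chain, Dmb there prevents macrocycle formation, probably by getting in the nucleophile's way, and I'd expect the fluorinated compound to follow. I could conclude only that this placement fails. Rejecting Dmb altogether might leave the series at 20–60% when about 80–90% is within reach.

I need a third precursor, with Dmb on the lysine ε-nitrogen, where it does promote these closures. Before any acylation, I'll treat Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C. Diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane come next, then the amino alcohol coupling and oxidation. I'll close it alongside the other two, and base my recommendation on how the ε-Dmb compound compares with the unsubstituted one.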